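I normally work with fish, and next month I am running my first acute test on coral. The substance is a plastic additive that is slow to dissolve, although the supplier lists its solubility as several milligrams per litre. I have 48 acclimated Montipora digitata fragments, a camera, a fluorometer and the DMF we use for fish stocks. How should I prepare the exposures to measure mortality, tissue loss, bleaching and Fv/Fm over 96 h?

Your additive is probably soluble enough to dose without DMF, and that is the most useful change you can make. The familiar 100 µL/L allowance does not reliably protect this coral, which can push out its mesenterial filaments (digestive threads) at lower doses during a test. Because all four of your measures can look normal at some fifteen times the allowance, a solvent control could mislead you.

Start two or three days early, stirring surplus additive into seawater in glass at test temperature for a minimum of 48 h. Rest it for at least an hour and pipette out the central 80%, leaving particles behind. This is your strongest possible treatment, and seawater dilutions supply the others. Change solutions halfway through, measuring concentrations before and after use, and change them sooner if losses exceed 20%.

If you must fall back on DMF, use about 6 µL/L or less in every treatment. Data are too sparse to call that safe. Count fragments with ejected filaments or deeply retracted polyps under a stereomicroscope. An excess in solvent controls over seawater controls signals possible confounding and calls for less solvent.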